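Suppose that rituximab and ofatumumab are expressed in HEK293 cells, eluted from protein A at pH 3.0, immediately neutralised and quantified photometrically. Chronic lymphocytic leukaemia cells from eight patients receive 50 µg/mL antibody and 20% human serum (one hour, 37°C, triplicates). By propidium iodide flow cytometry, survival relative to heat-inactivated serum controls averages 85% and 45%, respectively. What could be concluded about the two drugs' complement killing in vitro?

Both drugs are human IgG1-type antibodies against CD20. Once they bind a cell, their Fc regions cluster and recruit C1q, starting the cascade that ends in membrane attack complexes. Propidium iodide enters the perforated cells. Heating serum disables complement, so survival relative to that control isolates complement-dependent killing. Efficiency depends strongly on how the antibody binds: ofatumumab recognises an epitope closer to the membrane than rituximab does and dissociates more slowly. This matters particularly on chronic lymphocytic leukaemia cells, which carry relatively little CD20.

Could laboratory preparations misrepresent the clinical drugs? The same sequences give the same epitopes and C1q-binding sites. HEK293 cells attach somewhat different glycans from the manufacturing cell lines, which can modestly alter complement activation, but both antibodies share that host. Acid can aggregate IgG, but brief elution at pH 3.0 with immediate neutralisation is routine, and therapeutic antibodies also go through low-pH steps in manufacture. To create this gap, preparation would have to disable most of the rituximab while sparing the ofatumumab. Nothing here suggests that, and 50 µg/mL is around or above saturation, so losing a small fraction of active antibody or making a small photometric error would hardly change the coating of the cells.

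The preparations are therefore reasonable stand-ins. Survival of 85% corresponds to about 15% complement-dependent killing with rituximab, and survival of 45% corresponds to about 55% with ofatumumab. That is a difference of 40 percentage points, or between three and four times as many cells killed. Its confidence interval should come from the eight paired patient values, with each set of triplicates averaged first.

Under these in vitro conditions, ofatumumab kills these leukaemia cells through complement substantially more effectively than rituximab, which has only a weak effect.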